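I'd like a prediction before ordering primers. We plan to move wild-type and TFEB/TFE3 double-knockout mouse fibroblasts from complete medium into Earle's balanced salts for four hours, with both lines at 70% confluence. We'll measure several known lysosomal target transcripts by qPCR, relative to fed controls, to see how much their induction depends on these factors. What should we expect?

Most people would first worry about unequal crowding, but your lines will be equally confluent.

A subtler issue is that you're explaining a missing response by deleting proteins with several jobs, any of which could be lost. These knockouts can take in less from the medium even when fed, accumulating less dextran and no detectable extra cholesterol from liposomes. An undelivered stimulus can then resemble a broken response. The deficit isn't found consistently between labs, so cargo experiments should check uptake and match internal loads.

For that to mislead you, however, the stimulus must be something that cells internalize. Yours is the withdrawal of nutrients, and the salt solution has no cargo to deliver.

Expect the transcripts to rise in wild type and to rise less, if at all, in the knockout. Starve both lines identically, normalize each to its fed control, and interpret the difference as usual.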